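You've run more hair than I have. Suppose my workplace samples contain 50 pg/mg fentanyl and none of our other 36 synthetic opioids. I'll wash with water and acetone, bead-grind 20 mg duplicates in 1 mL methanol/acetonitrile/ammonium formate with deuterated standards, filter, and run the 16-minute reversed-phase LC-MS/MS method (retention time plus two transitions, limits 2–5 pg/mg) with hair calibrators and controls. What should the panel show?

If I imagine this panel giving a wrong report with every control passing, I look first at what the workers' hair contains that the control hair lacks, such as medicines, cosmetics or different natural components. Could one pass for another opioid? It would have to share the precursor mass, yield both fragments in the right ratio, and elute at the same time in a 16-minute separation. Hair can produce a stray peak in one transition, but meeting all those conditions above 2–5 pg/mg is unlikely.

Next I wonder about fentanyl itself, because many analogues share its fragments at m/z 188 and 105. Most have different precursor masses, so the first quadrupole rejects fentanyl in their channels. Isomeric analogues can be confused with each other, but that generally requires one to be present. At 50 pg/mg, fentanyl would need to spill roughly 4–10% of its signal into another channel at the right retention time, far beyond ordinary cross-talk. Impurities in the deuterated standards would also appear in the negative hair control.

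Finally, spiked calibrators cannot fully show how well drug is released from inside real hair. Incomplete extraction could lower the result, but fentanyl is 10–25 times above the stated limits, so I would have to lose 90% or more to miss it. That is implausible for ground hair in this solvent, although a modest low bias is possible.

I expect both duplicates to show fentanyl at around 50 pg/mg, equivalent to about 1 ng/mL in the extract, with the correct retention time and ion ratio. The other 36 targets should be reported as not detected, with any isolated background peaks failing the identification criteria.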